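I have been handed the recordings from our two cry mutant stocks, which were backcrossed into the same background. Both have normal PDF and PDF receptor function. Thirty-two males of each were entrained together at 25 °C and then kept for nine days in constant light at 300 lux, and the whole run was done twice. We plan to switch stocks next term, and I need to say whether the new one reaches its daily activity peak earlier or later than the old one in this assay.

Most people would start by finding each fly's peak and subtracting one stock's average from the other's. Is there a reason not to?

That reading becomes unsafe when flies lack both CRY and PDF signaling. They still see light through the visual system, and their phase depends so much on brightness that an apparent delay can vanish or become an advance. With such a genotype, I would need recordings at several intensities. But both of my stocks have working PDF and its receptor, and flies missing only CRY barely change phase between about 30 and 1,000 lux. The ordinary comparison will do, using the files I have.

1. I will remove dead flies, look through the actograms, and express time as hours after projected lights-on.
2. I will score rhythmicity and period for each stock, since unequal periods would make the peaks drift apart.
3. I will fit a cosine to each fly's activity on the second day of constant light and take the time of its maximum.
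4. I will convert those times to angles by multiplying by 2π/24. Each stock's circular mean is atan2(mean sine, mean cosine), converted back to hours.
5. I will subtract old from new to get d, then wrap it as ((d + 12) mod 24) − 12. A positive value means the new stock peaks later.
6. I will resample flies within each stock a few thousand times for a 95% interval. I will do this separately for the two runs and check that they agree, because absolute phase can move between runs.

Then I will report the difference and its interval, along with the lamp, intensity and temperature. There is no need to book more incubators.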